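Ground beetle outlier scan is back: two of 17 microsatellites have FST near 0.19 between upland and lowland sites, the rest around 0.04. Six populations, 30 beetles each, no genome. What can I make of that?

You have two candidates for linkage to something under selection, but not yet evidence of adaptation to altitude. An FST of 0.19 against a background of 0.04 is worth following up, though microsatellite scans often give false positives. I'd check these in order.

1. See whether one population drives the result. Plot allele frequencies by site, then drop each site in turn and recalculate FST. The same alleles shifting in every upland site is encouraging, whereas one odd site suggests local drift, especially in a flightless species.

2. Rule out scoring problems. Null alleles can inflate FST, so look for high FIS and blanks concentrated in one habitat, and recalculate with FreeNA's correction. Recheck the traces and rerun about 24 beetles from both habitats on one plate. If males are never heterozygous, the locus is probably X-linked, so reanalyse it in females.

3. Allow for population structure. Upland sites that share ancestry violate the simple island model. Try Arlequin's hierarchical test, grouping by the structure at the other 15 loci, and correct for 17 tests. BayeScan is a useful second opinion, though its power will be modest.

4. Compare diversity. Highly variable microsatellites have a low ceiling on FST, so two less variable loci can stand out for that reason alone. Check whether they remain unusual with standardised G''ST. A loss of diversity at those loci in just one habitat, measured with lnRH, would fit a sweep.

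Before counting them as two signals, test the pair for linkage disequilibrium within sites, since markers designed without a genome occasionally overlap or sit side by side. If they are strongly associated, treat them as one candidate region. A constant size difference between their alleles in each beetle would suggest one repeat scored twice.

If both survive, the best next step is to genotype fresh upland and lowland pairs from three or more separate hills, since drift rarely repeats the same shift. It also costs nothing to BLAST any flanking sequences against related carabid genomes. Finding the genes responsible would take much denser markers and probably an assembly.

If you stop here, report them as candidate outliers and estimate neutral structure from the other 15, showing the results with all 17 alongside.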